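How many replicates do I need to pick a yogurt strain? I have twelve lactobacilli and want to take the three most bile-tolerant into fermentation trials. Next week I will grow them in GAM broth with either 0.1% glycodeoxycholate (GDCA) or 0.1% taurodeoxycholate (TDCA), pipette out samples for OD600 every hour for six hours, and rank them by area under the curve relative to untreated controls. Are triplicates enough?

Best answer: Three independent cultures are a reasonable start, but first cut your GDCA to 0.05%, which should stay pipettable for six hours. GAM with 0.1% GDCA can slowly set solid. Your later samples would then be unreliable or unobtainable, and no amount of replication would rescue the areas or the shortlist. Leave TDCA at 0.1%, where it works even though it is also a deoxycholate. This behavior is only thinly documented, so do a full-length dry run with and without your strains, check flow hourly, and go lower if anything thickens.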